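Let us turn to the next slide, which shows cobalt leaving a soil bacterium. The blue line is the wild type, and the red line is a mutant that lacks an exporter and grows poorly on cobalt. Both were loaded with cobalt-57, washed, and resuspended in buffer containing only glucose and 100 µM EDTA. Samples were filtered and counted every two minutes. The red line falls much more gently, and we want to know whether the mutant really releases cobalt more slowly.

With such a sensitive mutant, you should ask what the chase adds. Unlabeled cobalt near the strain's inhibitory concentration could flood the cells, hampering them and diluting their tracer, so that label left more slowly. But look at this buffer. It contains no cobalt. EDTA limits reuptake by binding the metal outside, and there is nothing to overload the cells with. So we proceed in the ordinary way. Fit each curve to C(t) = C0 × exp(−kt), compare the rate constants, and read the mutant's smaller k as slower cobalt release.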